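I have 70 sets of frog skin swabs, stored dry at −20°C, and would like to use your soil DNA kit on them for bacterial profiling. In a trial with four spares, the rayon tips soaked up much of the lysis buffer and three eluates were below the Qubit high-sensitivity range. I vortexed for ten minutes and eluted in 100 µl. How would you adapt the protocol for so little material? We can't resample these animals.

I'd keep the kit, but recover the trapped lysate and elute in less.

- Add enough extra lysis buffer to leave free liquid, usually 200 µl or so. Heat at 65°C for ten minutes, then bead beat or use a horizontal vortex adapter.
- Spin each swab in a sterile spin basket and pool the liquid with its lysate. Carry all the supernatant forward, scaling subsequent reagents to match.
- Elute in 30–50 µl, wait five minutes before spinning, and reapply the eluate.

Judge success by 16S PCR or qPCR against blank swab extractions, because samples below Qubit range often sequence well. Test your four existing eluates first, then try the changes on spares or swabs spiked with dilute mock community. If recovery stays poor, try DNeasy Blood & Tissue with lysozyme pretreatment.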